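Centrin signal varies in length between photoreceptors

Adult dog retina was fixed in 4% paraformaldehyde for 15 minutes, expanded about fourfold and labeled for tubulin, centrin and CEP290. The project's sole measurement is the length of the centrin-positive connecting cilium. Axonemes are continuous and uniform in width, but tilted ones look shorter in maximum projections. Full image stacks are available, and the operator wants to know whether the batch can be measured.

Dog retina needs about a day of fixation when outer segments must be imaged, since a short treatment leaves them damaged and irregularly swollen. Here the measurement is confined to the connecting cilium, which 15 minutes preserves adequately. Keep the batch and the existing protocol. Projection foreshortens tilted objects, so trace the centrin signal through the stack in three dimensions, or select cilia lying flat in the image plane. Confirm that centrin runs inside the tubulin wall with CEP290 outside, then divide each length by the measured expansion factor as usual.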